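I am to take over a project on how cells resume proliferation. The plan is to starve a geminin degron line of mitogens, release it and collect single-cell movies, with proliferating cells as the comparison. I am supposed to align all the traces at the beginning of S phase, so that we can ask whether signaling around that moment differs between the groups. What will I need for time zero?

The released cells will be in their first cycle after starvation, and that is where the usual time zero needs checking. I would normally take reporter onset, which marks APC/C-Cdh1 inactivation and roughly matches the start of synthesis in proliferating cells. But in released MCF10A cells, median EdU does not become detectable until about an hour later. With such an offset, a signal tied to detectable replication could look delayed in one group purely because of my alignment.

I cannot borrow the hour. It is a loose population figure with little evidence behind it, for Geminin(1-110)-mCherry after 48 hours without mitogens. It may not carry over to another line or to my way of finding onset.

First, then, I will film both groups in the same session and run the same onset detection on them. Second, I will end the session while cells are entering S phase, adding EdU at 10 μM for 15 minutes. Third, I will fix, stain and identify every stained cell in the movie. Fourth, I will sort cells into bins by time elapsed since onset, seeding enough for over 50 in each, and draw a median EdU curve per group. Finally, I will read off where each curve stands clearly above background, by one criterion, and see whether replicates tell the same story.

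A gap would not tell me its cause. Replication could begin late, or begin on time but too slowly or in too few cells to move the median. I therefore won't describe that interval as extra G1.

If EdU comes up at onset in both groups, I will align as planned. If it trails, I can try a second plot shifted by that group's measured lag, described as a population estimate of when synthesis becomes detectable. With a lag, or with no usable check, my main axis will read "time from APC/C-Cdh1 inactivation."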